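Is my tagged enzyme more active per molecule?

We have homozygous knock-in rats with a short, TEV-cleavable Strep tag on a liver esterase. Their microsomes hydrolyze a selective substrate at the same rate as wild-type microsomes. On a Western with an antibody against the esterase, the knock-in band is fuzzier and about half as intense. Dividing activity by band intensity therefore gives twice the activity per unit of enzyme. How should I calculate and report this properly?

Best answer: Cut off the tag before measuring your denominator. Even a short tag can smear a band and understate abundance, which would inflate activity per molecule. Split unheated, SDS-free extracts of both genotypes into TEV and mock aliquots, confirm complete cleavage, and blot them together with an antibody against the retained portion. TEV should leave wild-type signal unchanged. Divide your original activity ratio by the loading-normalized knock-in/wild-type ratio from the cleaved lanes, with a confidence interval across rats. If those lanes match, the apparent doubling disappears.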